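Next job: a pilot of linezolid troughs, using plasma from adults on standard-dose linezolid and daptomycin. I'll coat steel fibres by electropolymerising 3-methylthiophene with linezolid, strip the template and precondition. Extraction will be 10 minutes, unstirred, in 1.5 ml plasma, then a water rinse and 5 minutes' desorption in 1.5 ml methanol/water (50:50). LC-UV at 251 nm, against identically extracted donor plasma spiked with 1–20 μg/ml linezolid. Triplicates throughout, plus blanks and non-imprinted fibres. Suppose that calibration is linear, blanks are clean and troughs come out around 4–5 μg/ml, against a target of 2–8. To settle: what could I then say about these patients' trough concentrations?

Your patients' plasma contains daptomycin and your calibrators don't, so competition for the fibre is worth considering. To disguise a true trough above 8 μg/ml as 4–5, it would have to cut linezolid uptake by roughly 40–50%. That is unlikely. Daptomycin is nearly five times heavier, structurally unrelated and a poor fit for linezolid cavities. It is also about 90% protein-bound, leaving at most a few micromolar free, against roughly 10 micromolar free linezolid. Some could adsorb nonspecifically, but a short, unstirred extraction that stays linear to 20 μg/ml suggests spare capacity.

Protein binding could also differ between patients and donors, since the fibre samples free drug. Linezolid is only about 30% bound, however, so even halving that binding would raise readings by only about 20%, leaving the true values comfortably in range.

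You could reasonably report total linezolid troughs of about 4–5 μg/ml, within the 2–8 target at the time of sampling. They are total concentrations because you calibrated against total drug spiked into identically extracted plasma, which also accounts for incomplete recovery. A daptomycin-spiked control would document selectivity for formal validation, but I wouldn't expect it to change that reading.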